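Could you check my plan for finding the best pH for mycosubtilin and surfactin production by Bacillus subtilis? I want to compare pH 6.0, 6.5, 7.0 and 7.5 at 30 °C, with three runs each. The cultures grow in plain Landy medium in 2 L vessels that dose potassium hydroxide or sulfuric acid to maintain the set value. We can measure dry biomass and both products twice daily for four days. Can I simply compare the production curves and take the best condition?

Go ahead with the direct comparison, and keep the medium as it is.

The usual worry in such screens arises in shake flasks, where people use MES for the acidic conditions and MOPS for the others. At 100 mM, MES can lower mycosubtilin roughly sixfold, making low pH look falsely poor. The evidence is limited to one strain, but it is reason enough to use MOPS alone in flasks and tolerate a little more drift. Your vessels hold pH by titration and contain neither buffer, so that problem cannot arise.

1. Calibrate the probes and bring each vessel to its set point at 30 °C before inoculating.

2. Keep the inoculum, working volume, aeration and foam handling consistent. Rotate the set points among vessels, and start each replicate from an independent preculture.

3. Log pH and the volumes of acid and base added. Check the probes against an external meter when you sample, and correct for any appreciable dilution.

4. Measure biomass and each lipopeptide about every 12 hours for the full four days, extending the run if titers are still climbing. Surfactin may accumulate mostly after 48 hours, whereas mycosubtilin may peak and then fall. Assay any foam that leaves the vessel, because it carries product with it.

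5. For each run, calculate titer, the ratio of the two products and specific productivity. The last is the change in titer over an interval divided by the mean dry biomass concentration and the hours elapsed.

6. Compare the means and the spread between runs, then select the pH and harvest time together for the product you value most.

Provided the logs show that the set points held, you can read reproducible differences as effects of operating at those pH values, including a poor yield at pH 6.0.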